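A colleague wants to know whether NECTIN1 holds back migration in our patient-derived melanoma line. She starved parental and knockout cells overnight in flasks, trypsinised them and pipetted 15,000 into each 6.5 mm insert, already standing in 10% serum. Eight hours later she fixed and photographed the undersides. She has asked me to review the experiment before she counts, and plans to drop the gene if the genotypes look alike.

Similar counts could wrongly dismiss a real brake on migration. Trypsin broke the parental cells' junctions, and with few neighbours and no time to reconnect, they may cross as freely as knockouts.

She should repeat with about 40,000 washed cells per insert and starve them there for 12 hours, with medium free of serum, insulin and IGF1 on both sides. Once a spare parental insert shows α-catenin at cell borders, she can move the others, undisturbed, over serum. A negative result is only meaningful if the controls started with junctions.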